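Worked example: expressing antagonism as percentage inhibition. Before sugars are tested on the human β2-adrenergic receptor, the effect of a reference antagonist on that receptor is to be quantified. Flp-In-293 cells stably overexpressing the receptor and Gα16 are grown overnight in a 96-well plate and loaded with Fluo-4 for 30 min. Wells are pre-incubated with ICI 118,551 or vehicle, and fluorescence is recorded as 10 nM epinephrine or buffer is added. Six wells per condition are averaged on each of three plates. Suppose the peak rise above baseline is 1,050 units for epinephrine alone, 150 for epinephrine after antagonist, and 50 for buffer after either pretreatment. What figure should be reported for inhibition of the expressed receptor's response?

The calculation depends on what the cell is responding to when fluorescence peaks. After a night in the well, it takes up Fluo-4 ester and cleaves it, then sits in antagonist or vehicle while ICI 118,551 occupies its β2 receptors. When liquid arrives, the cell feels a brief mechanical disturbance. If epinephrine is present, unblocked receptors also activate Gα16 and phospholipase C, releasing stored calcium within seconds.

One concern is that the waiting or the antagonist leaves the cell in a different state, with altered dye content or calcium stores. That would need to affect the two pretreatments unequally. Both groups experience the same loading and wait, and buffer gives 50 units after either, so nothing suggests such a difference. Those 50 units represent the addition itself and should be subtracted from both responses.

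A second concern is that epinephrine also meets the host's own adrenergic receptors. HEK293-derived cells carry some native β2 receptors, which could use Gα16 and would be blocked too. However, they are normally greatly outnumbered in an overexpressing line, and an identical receptor blocked to a similar degree would barely move the percentage. Native α receptors would escape blockade, but 10 nM epinephrine is a weak stimulus for a sparse population of them. Even if they supplied the entire residual response, they would account for only a tenth of the net signal, and nothing here indicates that they do. Neither concern warrants a correction.

The net response is therefore 1,050 − 50 = 1,000 units without antagonist and 150 − 50 = 100 units with it. Inhibition is 100 × (1 − 100/1,000), so the figure to report is 90% inhibition of the response to 10 nM epinephrine, at the stated ICI 118,551 concentration.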